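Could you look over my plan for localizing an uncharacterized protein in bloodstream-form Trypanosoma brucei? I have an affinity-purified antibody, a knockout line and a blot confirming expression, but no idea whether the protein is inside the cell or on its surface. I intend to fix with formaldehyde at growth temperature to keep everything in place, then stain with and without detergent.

Make cold fixation your main condition. Warm formaldehyde can hide proteins beneath the variant surface glycoprotein (VSG) coat, probably by cross-linking it into a layer that detergent cannot open.

Cool the cells first by adding five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). Pellet and wash at 4°C, resuspend on ice, and mix 1:1 with chilled 6% paraformaldehyde. After 10 minutes at 0°C, wash twice and settle on poly-lysine. Give them an hour in 5% BSA with 0.1 M methylamine before staining.

Fix another portion at 37°C, and image both identically, with and without 0.1% Triton.

| Staining appears | Likely epitope | Control |
|---|---|---|
| In all four conditions | Exposed | VSG |
| Only with Triton | Internal | Tubulin |
| Only after cold fixation, even without Triton | External but shielded | ISG-70 |

Of these controls, only ISG-70 reveals masking. The effect rests on images of two proteins, so treat your assignment as provisional. Test specificity with your knockout, exclude redistribution with a fluorescent fusion, and confirm surface exposure by non-penetrating labelling.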